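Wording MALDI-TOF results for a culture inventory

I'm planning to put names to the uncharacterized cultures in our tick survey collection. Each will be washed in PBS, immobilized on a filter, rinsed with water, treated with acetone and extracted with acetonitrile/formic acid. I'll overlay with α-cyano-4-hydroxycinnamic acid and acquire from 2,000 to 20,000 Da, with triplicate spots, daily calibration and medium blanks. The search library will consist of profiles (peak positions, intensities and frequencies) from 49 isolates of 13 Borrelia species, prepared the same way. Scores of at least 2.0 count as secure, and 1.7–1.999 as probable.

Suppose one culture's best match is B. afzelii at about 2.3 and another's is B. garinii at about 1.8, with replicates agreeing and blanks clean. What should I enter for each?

What we measure is the masses of abundant proteins, many of them ribosomal, and the score reflects how well that pattern matches a reference. Serum proteins from the medium could add or suppress peaks, but washing and clean blanks make them an unlikely source of these matches.

Now suppose a culture contained no Borrelia. Our library would still return a Borrelia as its top hit, but reaching 1.7 takes many coinciding peaks. An unrelated bacterium should share only a few and score well below that, giving no identification. Chance overlap is a poor explanation for a reproducible 1.8, let alone 2.3.

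Close relatives do share many peaks, as with B. garinii and B. bavariensis. That matters little for a strong B. afzelii match in a 13-species library, while at 1.8 it is the sort of uncertainty that “probable” already conveys.

So we enter the first as “Borrelia afzelii, secure identification by MALDI-TOF MS, score 2.3” and the second as “Borrelia burgdorferi sensu lato, probable B. garinii by MALDI-TOF MS, score 1.8”, noting the in-house library for both. We need to sequence the second only if later work requires a definite species.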